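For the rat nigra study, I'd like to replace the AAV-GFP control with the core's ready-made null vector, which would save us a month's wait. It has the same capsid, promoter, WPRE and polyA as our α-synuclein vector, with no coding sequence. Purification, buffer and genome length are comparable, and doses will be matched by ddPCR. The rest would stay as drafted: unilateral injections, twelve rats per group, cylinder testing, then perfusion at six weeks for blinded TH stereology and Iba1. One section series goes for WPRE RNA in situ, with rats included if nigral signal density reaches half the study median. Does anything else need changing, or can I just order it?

With capsid, regulatory elements, preparation, genome length and dose matched, the null vector controls well for surgery and viral exposure. It does not control for producing a large amount of protein, but GFP is an imperfect control for that because it can be toxic itself. Losing fluorescence costs little, since cylinder testing, TH and Iba1 do not depend on it.

Does anything else depend on what the vector encodes? The in situ assay registers WPRE-containing RNA present at six weeks, and the inclusion rule treats that as a measure of successful injection. Between delivery and signal lie transcription, RNA stability and survival of the expressing cells. A shared cutoff assumes these are comparable between groups.

The null vector retains its promoter and polyA, so it should produce a detectable transcript. But would it accumulate to the same level? An RNA without a proper coding sequence may be processed or degraded quite differently, and ddPCR matches genomes, not transcripts. If the null RNA is much less abundant, well-injected controls could fall below half the pooled median. You would lose controls selectively and retain those with the heaviest transduction.

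Would a separate median for each group solve it? That would remove the difference in scale, but leave the survival problem. If α-synuclein kills transduced neurons, their RNA disappears with them. The most severely affected rats could then be discarded as failed injections, shrinking the very effect you are measuring. Blinding cannot correct a bias built into the threshold.

Neither distortion is certain, but a pilot comparing RNA levels would use up the month you hope to save, and the rule can be repaired now for nothing. The existing sections can show where the injection went without requiring equal expression.

Order the null vector, and before surgery replace the median cutoff with a blinded anatomical criterion, excluding only documented delivery failures or injections whose track and signal location show that they missed the nigra. Report WPRE density descriptively, without letting it decide which rats count.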